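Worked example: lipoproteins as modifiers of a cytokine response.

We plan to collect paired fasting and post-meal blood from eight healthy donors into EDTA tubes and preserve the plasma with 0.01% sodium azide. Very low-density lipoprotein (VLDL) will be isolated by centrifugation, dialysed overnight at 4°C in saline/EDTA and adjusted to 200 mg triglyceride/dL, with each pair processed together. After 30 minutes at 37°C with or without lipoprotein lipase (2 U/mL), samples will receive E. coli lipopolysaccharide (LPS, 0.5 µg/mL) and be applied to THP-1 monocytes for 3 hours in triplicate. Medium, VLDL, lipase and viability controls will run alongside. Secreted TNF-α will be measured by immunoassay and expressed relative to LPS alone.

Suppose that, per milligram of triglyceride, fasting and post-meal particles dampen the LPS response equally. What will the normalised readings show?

LPS activates TLR4 on THP-1 cells, causing measurable TNF-α secretion within three hours. Lipoproteins can dampen this response, partly by taking up LPS and making it less available to the receptor. Post-meal plasma usually contains more triglyceride-rich lipoprotein, but adjusting every preparation to 200 mg/dL removes that difference in quantity. The assay therefore compares activity per milligram of triglyceride, with LPS alone defined as 1.

VLDL can pick up endotoxin during isolation and dialysis, so it is reasonable to ask whether this could separate the fasting and post-meal readings. It would have to add appreciably to the deliberate stimulus and differ consistently between the two sample types. The added LPS is 500 ng/mL, a strong dose, so even a few nanograms per millilitre of contaminant would add only roughly 1%. Each donor's pair also shares the same processing, and the cells have no earlier exposure in which to become tolerant. The VLDL-only wells would reveal a preparation that activated cells by itself. Stray endotoxin is therefore very unlikely to change this comparison.

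The normalised readings will be below 1 for both fasting and post-meal VLDL, and by about the same amount. If a donor's fasting particles gave 0.6, for illustration, the post-meal particles would also give about 0.6. Donors may differ in how strongly their VLDL suppresses the response, but the eight paired differences should scatter around zero.

Lipase releases fatty acids and remodels the particles, so it may move the readings up or down. Provided the equal potency also holds after lipolysis, both members of each pair will move together. With or without lipase, the result is then matching TNF-α suppression by fasting and post-meal VLDL at equal triglyceride.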